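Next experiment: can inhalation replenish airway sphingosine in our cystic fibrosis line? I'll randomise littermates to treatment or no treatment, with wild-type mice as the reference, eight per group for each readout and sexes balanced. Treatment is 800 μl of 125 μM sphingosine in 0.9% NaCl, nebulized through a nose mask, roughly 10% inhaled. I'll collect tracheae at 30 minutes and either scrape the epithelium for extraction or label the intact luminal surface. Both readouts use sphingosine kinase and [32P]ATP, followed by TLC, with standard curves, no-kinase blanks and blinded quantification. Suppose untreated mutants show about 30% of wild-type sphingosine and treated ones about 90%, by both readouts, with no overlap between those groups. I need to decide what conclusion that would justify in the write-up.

I'll start with what the treated mice receive besides sphingosine, namely saline, aerosol and restraint in a mask, none of which the untreated mice get. Could those raise the reading? Wetting might loosen mucus and improve the kinase's access to the surface, but that would not explain the same rise in extracted epithelium. Brief isotonic saline exposure would have to triple endogenous sphingosine within half an hour, which seems unlikely. Meanwhile, the nebulizer holds 100 nmol and about 10 nmol is inhaled. Even a rough 1% tracheal deposition supplies 100 pmol, a substantial amount for such a small epithelium. A saline group would tidy the attribution, but I wouldn't expect it to change it.

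Next I think about the reservoir and tubing, since sphingosine sticks to plastic and aggregates in saline. That could lower the delivered dose, so I would call the dose nominal. It could not create the increase.

Then I consider what the kinase and scraping actually sample. Both can pick up freshly deposited lipid along with lipid in cell membranes, so their agreement doesn't prove cellular uptake. But the question concerns airway sphingosine, and lipid on the luminal surface counts. The TLC separation and no-kinase blanks deal with residual ATP and labelling by tissue enzymes, while the extraction readout argues against a mere change in accessibility.

I would therefore conclude that inhalation replenishes tracheal sphingosine acutely in this line. The write-up can say that nebulized sphingosine in saline raised levels from about 30% to about 90% of wild type at 30 minutes, compared with untreated littermates, in both epithelial extracts and at the luminal surface. Duration, delivery to the lower airways and protection against infection would be separate questions.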